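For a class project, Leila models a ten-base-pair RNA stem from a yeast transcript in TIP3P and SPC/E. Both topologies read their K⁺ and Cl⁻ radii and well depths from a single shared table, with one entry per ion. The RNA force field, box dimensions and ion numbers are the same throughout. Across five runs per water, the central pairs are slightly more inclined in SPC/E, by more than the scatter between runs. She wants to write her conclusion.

Report the shift as an effect of the water model.

**Question 1. When would that conclusion be premature?**
It would be premature if each water had brought its own ion parameters. The SPC/E version of K⁺ contacts RNA more at equal concentration, so she would first swap ion sets and count bound cations.

**Question 2. Does Leila need those controls?**
No. Her shared table gives both systems identical ions, so swapping would change nothing.

**Question 3. What should she present?**
She should give both mean inclinations, their replicate spreads and the ion parameters used.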